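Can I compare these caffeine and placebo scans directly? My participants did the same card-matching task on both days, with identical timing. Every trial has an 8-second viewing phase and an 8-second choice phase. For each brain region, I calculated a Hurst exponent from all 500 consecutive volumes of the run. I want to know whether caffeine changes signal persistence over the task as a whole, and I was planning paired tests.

The usual approach is to compare exponents directly, which misleads when one comes from joined snippets and the other from an intact run. Joining brief task phases tends to raise H by itself. You used 500 consecutive volumes on both days, however, so that problem is absent despite your short trials.

Go ahead as planned. Fit both days over the same straight scaling range, calculate caffeine H minus placebo H for each person and region, and test those differences, correcting for multiple regions. You don't need segmented rest.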